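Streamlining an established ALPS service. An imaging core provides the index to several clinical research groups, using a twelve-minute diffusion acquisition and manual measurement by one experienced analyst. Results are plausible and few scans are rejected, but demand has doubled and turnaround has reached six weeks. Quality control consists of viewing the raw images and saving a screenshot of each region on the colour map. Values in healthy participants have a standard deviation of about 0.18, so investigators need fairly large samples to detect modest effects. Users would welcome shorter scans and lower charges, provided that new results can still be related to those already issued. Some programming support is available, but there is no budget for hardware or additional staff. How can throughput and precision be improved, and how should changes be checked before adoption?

Automate the measurement first and shorten the scan second. The analyst is the likely bottleneck, and both changes can be tested on archived data.

Script denoising, distortion and motion correction, tensor fitting, and nonlinear registration to a template with tensor reorientation. Apply fixed regions of about 5 mm and report left, right and mean values. Generate a one-page report with overlays, motion, and regional FA and diffusivity, so the analyst reviews each case briefly and corrects only the failures. Keep manual placement for enlarged ventricles or nearby lesions.

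Much of the 0.18 standard deviation is probably real variation between people, so measure repeatability before promising smaller samples. If measurement error is 0.06, halving it only lowers the total to about 0.17. Adjusting for age and sex, or for baseline in longitudinal studies, may help investigators more.

Some of that spread may come from left-right crossing fibres, which inflate the index even in regions that look pure blue or green on your screenshots. On archived b = 1000 data, try blacking out colour FA voxels where the ratio of the middle to smallest eigenvalue (λ2/λ3) exceeds about 1.8, and moving regions off them. The cutoff is empirical, so confirm that it darkens known crossings and spares coherent tracts, then fix it. Expect lower and possibly less variable values. The mask misses some crossings and can remove real signal, so report both indices.

For scan length, refit archived data using evenly distributed subsets of directions. About 30 directions at b = 1000 s/mm², with several b = 0 images and a brief reversed phase-encoding acquisition, often fits into four to six minutes. Keep the existing b-value, echo time and voxel size where possible, because changing them can shift the index. Ask whether anyone uses the data for other analyses before dropping shells.

Validate the pipeline against 50 to 100 previous manual results spanning ages and diagnoses. Then scan about 20 to 30 people with both protocols, repeating each after repositioning. Compare Bland-Altman bias and limits of agreement, repeatability, failure rates and analyst time, and check that known group differences survive. Agree acceptance limits with users beforehand, for example bias below 0.03 in the unmasked index and no loss of repeatability.

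Run both methods in parallel for a month and put a version number on every result. A stable offset can be handled with a conversion, but the shift from avoiding crossings can differ by diagnosis, and reprocessing the archive gives better continuity. Ongoing longitudinal studies should keep their original acquisition, and charges can fall once the time savings are confirmed.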